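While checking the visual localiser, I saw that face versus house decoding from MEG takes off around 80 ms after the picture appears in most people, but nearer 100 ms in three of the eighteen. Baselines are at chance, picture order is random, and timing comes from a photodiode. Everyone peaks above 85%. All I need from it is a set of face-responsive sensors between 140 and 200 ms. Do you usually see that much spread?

Yes, a 20 ms spread across eighteen people is quite ordinary. Decoding onset depends on signal strength as well as physiology, so head position, cortical folding and trial count can all shift it that much. With chance baselines, photodiode timing and peaks above 85%, your localiser is working, and I would keep everyone.

Go ahead with the face versus house contrast from 140 to 200 ms, using the same rule for each person, such as the five to ten strongest occipitotemporal sensors per side. Check that they respond more to faces, since houses can drive a difference too. When combining sensors, use RMS or align their signs so that opposite field polarities don't cancel.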